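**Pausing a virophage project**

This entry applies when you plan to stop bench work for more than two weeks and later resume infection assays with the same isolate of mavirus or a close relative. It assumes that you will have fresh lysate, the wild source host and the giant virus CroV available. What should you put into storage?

Freezing filtrate is customary for viruses, but leaves these completely noninfectious. Reinducing the wild host gives inconsistent mixtures.

1. Filter fresh lysate twice at 0.22 µm, removing CroV so that cells survive.
2. Inoculate a host lacking CroV-inducible virophages, to avoid mixed output. Allow a week for integration.
3. Clone and freeze qPCR-positive cells, whose genomes preserve the isolate.
4. Induce thawed cells with CroV, filter, and amplify once, since yields are usually low.
5. Confirm CroV-dependent multiplication and sequence the product, since integration alone does not establish recovery. Once it passes, retire your live stock.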